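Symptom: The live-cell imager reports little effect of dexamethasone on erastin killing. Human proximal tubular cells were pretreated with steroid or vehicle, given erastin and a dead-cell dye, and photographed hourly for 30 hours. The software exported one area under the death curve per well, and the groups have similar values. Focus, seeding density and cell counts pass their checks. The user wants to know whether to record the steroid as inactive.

Possible cause: Integration can cancel early harm against later protection. Dexamethasone drains glutathione, yet also induces ferritin through its receptor and lowers reactive iron, which probably lets control death overtake.

Remedy: Export the hourly viable fractions and plot steroid-plus-erastin divided by vehicle-plus-erastin for each replicate. Values under 1 followed by values over 1, supported by a treatment-by-time interaction, indicate reversal. Report each phase separately, and assay ferritin, labile iron and glutathione in sister wells during both. This behavior is known from just one line, so let your own traces decide.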